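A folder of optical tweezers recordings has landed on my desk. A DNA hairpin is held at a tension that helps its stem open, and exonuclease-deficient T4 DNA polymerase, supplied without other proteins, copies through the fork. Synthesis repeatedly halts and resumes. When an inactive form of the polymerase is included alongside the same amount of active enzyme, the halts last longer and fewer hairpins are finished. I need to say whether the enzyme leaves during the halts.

The usual approach treats dead polymerase purely as a blocker of vacant primers, and its weakness is that the protein can have a second role. In a replisome it may bind the helicase and make the fork more durable, without ever removing the working enzyme.

Does that apply to my hairpins? Tension and the polymerase open this fork, and no other protein was supplied. With no helicase to be steadied or to hold on to a disengaged polymerase, the ordinary interpretation stands.

I'll compare recordings at the same force, because force affects both stepping and stalling. After setting one halt threshold from the instrument noise, I'll plot the fraction of halts still unresolved against time for each condition. Halts that outlast the recording go in as censored observations. Then I'll fit the lifetimes, allowing two populations if the curves require them.

Halts that the inactive form prolongs are ones in which the primer became available to solution. I'll report those as dissociation followed by rebinding, and list any unaffected population separately as probable pausing while bound.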